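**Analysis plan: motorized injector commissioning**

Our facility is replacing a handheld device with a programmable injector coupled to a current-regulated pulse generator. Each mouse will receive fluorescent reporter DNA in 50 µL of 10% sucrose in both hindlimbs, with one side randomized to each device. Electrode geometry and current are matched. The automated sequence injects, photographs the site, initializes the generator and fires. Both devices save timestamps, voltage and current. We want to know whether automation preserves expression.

The time from injection to first pulse will be checked before any comparison of fluorescence. In mouse muscle, the conductance reduction from a large sucrose bolus shrinks by roughly 40% within a minute. After five, conductance is back at baseline or perhaps higher. With current regulated, the extra field disappears too, and a minute spent on photography and initialization could halve expression. A simple paired test would blame the hardware for a scheduling fault.

We will therefore reprogram the sequence to initialize first, inject, fire immediately and photograph last. Both devices will have electrodes centered at the injection site and about twice the baseline voltage available.

For every limb, we will report the delay and calculate G = I/V before injection and during treatment. G_baseline/G_pulse will approximate relative field. Values at or below one will prompt inspection for lateness, misplacement or leakage. Log fluorescence will then be compared within mice at matched, minimal delays.

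Because the expected recovery rate has little supporting evidence across instruments, commissioning will include conductance and expression at programmed waits of zero, one and five minutes in separate muscles.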